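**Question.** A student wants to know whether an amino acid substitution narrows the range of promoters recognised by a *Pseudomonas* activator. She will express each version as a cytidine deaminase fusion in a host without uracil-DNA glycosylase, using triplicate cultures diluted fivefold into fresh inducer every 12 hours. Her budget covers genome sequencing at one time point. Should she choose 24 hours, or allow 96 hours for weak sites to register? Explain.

**Model answer.** The longer protocol puts many generations between making potentially harmful changes and counting them. Whenever this happens, individuals spared the harm contribute more descendants, and the count understates what was done. Yeast forced to use two overlapping halves of an essential gene illustrate the danger. Full-length protein can return after one night without selection, probably as faster-growing recombinants spread, making the defect look mild.

In her flasks, cells with few promoter mutations would have the recombinants' advantage. Weak sites could sink below detection. Moreover, if the normal activator causes more costly edits, its signal could erode faster, masking the very difference she seeks.

She should choose 24 hours provisionally. Although each edit is inherited, the edited fraction can top out at about that time and then drop across targets, even with only 2.3 generations per passage. Overgrowth by less edited cells is the probable reason. Since the optimum may differ between fusions, she should save pellets at 12, 24, 36 and 48 hours and inexpensively Sanger sequence several strong and weak targets. She should then spend her genome budget on the three cultures of each fusion at its measured peak.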